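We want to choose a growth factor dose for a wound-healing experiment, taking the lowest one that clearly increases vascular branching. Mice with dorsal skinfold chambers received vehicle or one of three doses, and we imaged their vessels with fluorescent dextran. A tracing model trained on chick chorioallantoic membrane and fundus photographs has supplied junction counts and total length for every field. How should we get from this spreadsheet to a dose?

Inspect the tracing inside your widest vessels before fitting any dose-response curve. The reason follows from how the counts arise.

The software identifies vessels, draws centerlines and counts where they meet. A model trained on other kinds of images can read one thick fluorescent vessel as a mesh, and can mark one fork repeatedly. Thus:

Automated count = true junctions + false junctions within vessels + duplicates + artifacts − misses.

A short false link between two lines adds two junctions but almost no length. Counts can therefore reach roughly ten times a manual count while length agrees and the overlay looks good. Because the false mesh arises in wide vessels, a dose that merely dilates them could appear to induce branching.

Estimate the terms as follows.

1. Decide whether capillaries count, and apply that definition to both methods.
2. From every dose group, select regions containing the widest vessels, plus a fine-vessel region. Have one person mark junctions before seeing the overlays.
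3. Magnify each wide vessel. It should carry one centerline, so loops, parallel tracks and cross-links within its lumen are false.
4. Check for one marker per fork, then for traced artifacts, then for missed branches. Tally the four errors separately.
5. For identical regions, calculate R = automated/manual. Plot manual minus automated against their mean, separately for junctions and length. A downward trend rules out subtracting a constant.

Since automated = R × manual, the apparent fold change equals the manual fold change multiplied by R(dose)/R(vehicle). The bias cancels only when R is stable across groups.

If false junctions are common or vary with dose, choose the dose from manual counts or a retrained, rechecked model. Validated length is another option if it suits your question. Evidence for this error is limited, and differing capillary definitions may explain some of the gap, so measure your own ratios instead of dividing by ten.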